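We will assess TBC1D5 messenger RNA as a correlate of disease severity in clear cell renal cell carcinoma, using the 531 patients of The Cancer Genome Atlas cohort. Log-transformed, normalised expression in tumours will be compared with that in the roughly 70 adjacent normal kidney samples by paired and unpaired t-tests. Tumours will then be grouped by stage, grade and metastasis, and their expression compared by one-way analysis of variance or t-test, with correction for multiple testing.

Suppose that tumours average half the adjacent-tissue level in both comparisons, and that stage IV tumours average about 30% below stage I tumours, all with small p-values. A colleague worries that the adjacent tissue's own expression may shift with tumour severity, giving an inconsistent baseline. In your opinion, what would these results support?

Your colleague's concern is possible in principle, since kidney beside a large tumour can be compressed, inflamed or poorly perfused. However, the stage comparison sets tumours against other tumours, so adjacent tissue never enters that calculation. It could only affect the twofold tumour-versus-normal difference, and to explain that away, proximity to a tumour would have to roughly double TBC1D5 expression in the kidney. That is unlikely, and you can check for drift by plotting the adjacent samples against their patients' stage.

Handling also does more than preserve the tissue. Vessel clamping and the wait before freezing cause ischaemia, and poly(A) selection of partly degraded RNA under-represents long transcripts. To create your stage effect, though, this would have to cost the transcript about 30% more in stage IV specimens, after normalisation. The samples were frozen and screened for RNA quality, so I would expect any such bias to be much smaller. Agreement in the paired analysis also argues against patient or collection-site differences explaining the reduction in tumours.

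The piece of tissue taken matters too, because adjacent kidney is rich in tubules, while tumours contain varying amounts of stroma and immune cells. In addition, TBC1D5 lies on chromosome 3p, one copy of which is lost in most clear cell tumours, so gene dosage could account for much of the halving. These points bear on why expression is lower, but leave the measured association intact.

I would take the results to support that TBC1D5 messenger RNA is about 50% lower in tumours than in adjacent kidney, and that lower tumour expression is associated with advanced stage, with stage IV about 30% below stage I. That makes it a correlate of severity in this cohort, and a shifting adjacent baseline would not undo that. The results would not by themselves show that its loss drives progression or predicts outcome independently of stage.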